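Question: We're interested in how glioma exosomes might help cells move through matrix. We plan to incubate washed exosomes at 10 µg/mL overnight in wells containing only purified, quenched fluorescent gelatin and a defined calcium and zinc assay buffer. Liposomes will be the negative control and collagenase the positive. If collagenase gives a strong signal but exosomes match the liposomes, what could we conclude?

Best answer: With any null result from an addition, ask whether the control had an equivalent already, since that makes an active ingredient look idle. Purified mitofusin-2, for example, can respond poorly to added nucleotide because it still carries some from its bacterial host. Living glioma spheroids probably mask donor exosomes through their own secretion and their medium's growth factors, which is why migration tests call for GW4869 and add-back.

Such masking needs a source, though, and your wells hold only gelatin and defined buffer. There are no cells to release vesicles and no culture medium to contribute proteases.

Run it as planned and take the result at face value. With the positive control working, you could conclude that these exosomes have no detectable gelatin-degrading activity at that dose, in that buffer, over that time.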